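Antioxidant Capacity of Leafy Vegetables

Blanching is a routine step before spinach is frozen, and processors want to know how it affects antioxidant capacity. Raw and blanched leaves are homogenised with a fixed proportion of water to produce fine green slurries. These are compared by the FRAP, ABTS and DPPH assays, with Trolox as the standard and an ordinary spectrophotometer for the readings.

Leaf fragments scatter light and have to be removed, but the timing of their removal can matter more than the equipment used. Fragments discarded before the reaction probably take antioxidants with them, even from a sonicated extract, and a centrifuge pellet carries them off just as a filter does. As a rough guide, allow for losses of up to a third in FRAP, around a fifth in ABTS and under a tenth in DPPH. These expectations rest on limited evidence from juice, and leaves may behave differently.

1. **Extract.** Give one part slurry and four parts ethanol, by volume, 30 minutes of sonication.
2. **Keep the solids.** Mix immediately before each withdrawal.
3. **React while cloudy.** Add the assay reagent and wait the full prescribed time. This is the decisive step.
4. **Filter and read.** Use 0.22 μm Nylon 66 and measure promptly at the assay's usual wavelength. Schedule the tubes so that each has an equal reaction time.
5. **Calibrate.** Handle Trolox standards and reagent blanks the same way. Trolox equivalents are dilution factor × (response − intercept)/slope, where response is the absorbance gained relative to the blank in FRAP, or lost in ABTS and DPPH.

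In the two bleaching assays, dye caught on the membrane looks like antioxidant activity, so read reacted standards both filtered and unfiltered. Leaf pigments also absorb light, which calls for a filtered sample blank with no colour reagent. Results from two dilutions should coincide.

Next, test raw and blanched extracts in both sequences. The percentage overlooked is 100 × (1 − result when cleared first/result when reacted first). If it differs between them, early clearing would misstate the effect of blanching, however precise the replicates. If it is negligible in both, either sequence will serve. A laboratory obliged to clear first for speed should consistently use a slow spin followed by filtration, and describe its results as the activity of the clarified fraction.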